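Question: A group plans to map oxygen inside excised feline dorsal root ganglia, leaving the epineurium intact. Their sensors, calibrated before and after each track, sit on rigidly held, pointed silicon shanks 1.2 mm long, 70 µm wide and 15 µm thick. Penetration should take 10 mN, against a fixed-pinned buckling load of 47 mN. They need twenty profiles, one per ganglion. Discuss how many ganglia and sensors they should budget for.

Model answer: Sensor drift need not inflate the budget, because calibrations bracket every track. The less secure premise is that a convex, yielding specimen will act as a mechanical support. Buckling load falls with the square of effective length, and that length nearly triples when a supposedly held end is able to move laterally.

On a ganglion, the point probably slides or the tissue turns, so these shanks may withstand only about 6 mN. Twenty attempts are then unlikely to give twenty profiles. Buying extras is a poor solution, since the successful tracks may overrepresent easily pierced specimens.

The group should fix the design before the numbers. A sharp tip cannot be assumed to stay pinned on this tissue, so the baseline is fixed-free, K = 2, which demands roughly eight times the stiffness that pinning does. Using t = [12F(KL)²/(π²Ew)]^(1/3) with E = 169 GPa gives 18 µm instead of 9 µm. They should revise F for that thickness, solve again, and add a safety margin afterwards. They can then budget twenty ganglia and sensors, plus a few for filmed pilot insertions, with spares set by the pilot's success rate.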